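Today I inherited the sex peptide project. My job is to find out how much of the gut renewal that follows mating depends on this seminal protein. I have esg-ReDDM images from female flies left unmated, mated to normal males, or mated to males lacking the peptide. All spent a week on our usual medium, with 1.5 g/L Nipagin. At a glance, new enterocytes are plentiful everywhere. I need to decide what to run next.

My first instinct is to dissect more flies and hope the groups separate. But that would only measure a faulty baseline more precisely. Full renewal takes roughly four weeks, so why would virgins have replaced so much in one?

Their food could explain it. Virgin vials can turn slimy with microbes, presumably because there are no larvae working the surface. Microbial stress can drive stem cells as hard as mating does, leaving me no visible mating response to attribute to the peptide.

I will house some virgins exactly as before and look for film daily. If I find it, all three groups get 3 g/L Nipagin, equal solvent, and new vials every day or two. That dose is a rule of thumb, so I must verify clean surfaces, normal survival and normal laying. I will log surfaces at each transfer, commit now to dropping slimy vials, and report those losses by group.

Then I will repeat the tracing on both the old and new regimes, with vials as replicates. If virgin renewal drops and normal matings now stand out, I can interpret the peptide group.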